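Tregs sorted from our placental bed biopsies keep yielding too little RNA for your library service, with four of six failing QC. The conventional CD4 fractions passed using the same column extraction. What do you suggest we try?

I'd sort the Tregs directly into lysis buffer and switch to a low-input library prep. Since your conventional CD4s pass, the likeliest problem is simply too few cells. At roughly 1 pg of RNA each, 2,000 Tregs provide only about 2 ng before extraction losses.

1. Check the sort counts against yield, then extract conventional CD4s at your typical Treg number. If those fail too, input is the problem. If they pass, look at Treg viability and time spent waiting after sorting.
2. Cut handling losses. Collect into 350 µL of RLT Plus with 1% beta-mercaptoethanol in a low-bind tube, keeping the sorted volume below about 35 µL. Vortex and freeze on dry ice immediately.
3. Use a micro column and elute in about 14 µL. Avoid poly(A) carrier, which interferes with oligo-dT priming.
4. Measure on a Bioanalyzer Pico chip or equivalent. Small, intact ribosomal peaks suggest usable RNA, while a smear calls for faster, colder processing.

If counts are low and you gate on CD127-low, CD25-high CD26-low may recover more cells, because some decidual Tregs express CD127. This may not hold in every lab or in placental bed, so first compare both gates' purity and recovery on a spare aliquot stained for FOXP3 and Helios.

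Below about 1,000 cells, I'd skip extraction and sort into the lysis buffer of a kit such as SMART-Seq. Prepare both populations the same way, with matched cell numbers, so method doesn't confound your comparison.

Please keep the four failed samples and send us their cell counts and any traces, as they may still work with a low-input prep.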